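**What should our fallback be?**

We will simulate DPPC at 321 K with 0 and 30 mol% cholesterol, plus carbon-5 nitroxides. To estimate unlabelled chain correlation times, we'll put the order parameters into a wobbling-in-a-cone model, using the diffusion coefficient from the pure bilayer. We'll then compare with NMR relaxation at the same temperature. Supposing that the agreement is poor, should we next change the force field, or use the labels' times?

**Best answer:** People will ask about gel formation, but at 321 K your DPPC is above its main transition. Look instead at the rate constant that you carry from one composition to another. Whenever that is held fixed, tighter confinement automatically yields faster relaxation, because there is less territory to explore. If diffusion also slows, the predicted acceleration can vanish.

Your cholesterol time could thus come out about 40% too short, and you might discard a sound force field. Switching to the labels risks the opposite error, since a reporter needn't change speed in step with its surroundings.

In simulated fluid DPPC, cholesterol can markedly raise carbon-5 order and leave the host's effective time almost where it was, while the nitroxide takes about twice as long. The mechanism isn't established, and other labs report mixed results, so test it on the trajectories you'll already have.

Define the unit axis u from the cross product of the two C–H bonds at sn-2 carbon 5. Calculate C(t) = ⟨P2(u(0)·u(t))⟩, confirm that it flattens, and fit

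C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Report S and wτ1 + (1 − w)τ2 separately for each composition. For the NMR comparison, calculate relaxation rates from the individual C–H bonds, whose times aren't equivalent to the segment axis's. Consider another force field only if that direct comparison also fails.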